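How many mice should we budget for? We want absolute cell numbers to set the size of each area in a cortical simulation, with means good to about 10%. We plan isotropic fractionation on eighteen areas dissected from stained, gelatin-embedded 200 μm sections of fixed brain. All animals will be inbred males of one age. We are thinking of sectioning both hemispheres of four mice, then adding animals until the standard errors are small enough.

Variation with strain, sex and age would be the usual worry for sample size, but you have held all three constant.

The harder problem is that every replicate passes through the same lengthy piecemeal handling. Slight losses along such a route all have the same sign, so they build up within a sample and survive averaging across samples. Each of your hemispheres would become a heap of fragments, and extra mice would tighten the error bars around a low value. Your simulation would be built too small.

Cortex sectioned and microdissected this way can come out 25-30% below intact tissue, without washes or noticeable loss, probably because of that build-up. You could multiply by about 1.4, but a borrowed factor needs a range of at least 1.25-1.6, which already exceeds your tolerance.

Budget for one sectioned hemisphere per mouse, and count the opposite cortex whole, with matching boundaries and white matter treatment. Multiply each mouse's areas by its intact total divided by its regional sum, bearing in mind that this assumes equal proportional loss across areas. Start with your four mice, check that their factors are similar, and use the spread of the corrected counts to decide how many more you need.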